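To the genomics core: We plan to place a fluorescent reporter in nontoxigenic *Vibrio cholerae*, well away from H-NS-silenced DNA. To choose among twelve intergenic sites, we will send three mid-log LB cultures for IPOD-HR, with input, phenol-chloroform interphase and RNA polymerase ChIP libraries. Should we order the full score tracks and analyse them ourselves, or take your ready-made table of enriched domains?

Reply: Your choice of site will rest on something being absent from a list, after two rounds of selection: one layer of an extraction, then one end of a score distribution. When selection depends on the property you care about, the most informative cases can vanish. Population geneticists meet this in non-recombining genomes when they discard very common variants, losing the evidence that harmful mutations have ridden along with beneficial ones, and so overestimate adaptation.

Here the informative cases are silencer complexes that the interphase fails to collect. Their sites would look free, and your reporter could land in silenced DNA.

In *V. cholerae*, AT-rich acquired regions overlapping H-NS binding often give sustained negative signal, probably because their complexes partition elsewhere. The enriched domains in our table are also silent, but are GC-richer and favour metabolic genes.

Please order the tracks. Call domains normally, then multiply the scores by −1, recompute the thresholds and call again. Accept negative domains only if they are already depleted against input before polymerase subtraction, which can itself create troughs at active genes. Require low polymerase occupancy and agreement among your cultures, then choose a site outside both classes.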